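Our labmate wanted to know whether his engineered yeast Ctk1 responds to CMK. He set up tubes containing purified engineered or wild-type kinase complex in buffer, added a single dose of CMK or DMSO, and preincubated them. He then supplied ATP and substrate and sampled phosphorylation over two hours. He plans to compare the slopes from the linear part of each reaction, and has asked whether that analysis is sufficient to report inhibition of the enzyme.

A hasty verdict would wrongly reject this assay for using one dose over two hours. That concern belongs to living cultures, where phosphorylation can start rebounding within roughly a cell cycle, probably as new kinase is made and free CMK is lost. There, one tests growth by spotting dilute cells on 10 µM CMK agar, which can inhibit for days, and handles liquid experiments by sampling at 15 minutes or redosing every 20–30 minutes.

His tubes contain purified protein. Nothing can synthesize replacement kinase or pump drug away, and covalently inactivated enzyme stays inactive. His analysis should go ahead.

He should subtract the no-enzyme background, fit each linear region, and calculate percent inhibition as 100 × (1 − CMK rate/DMSO rate). Each enzyme needs its own solvent reference, since the mutations may lower activity. Strong inhibition of only the engineered complex demonstrates sensitization in vitro.

Results in cells are mixed across labs, so he should check that separately before making any claim about growth.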